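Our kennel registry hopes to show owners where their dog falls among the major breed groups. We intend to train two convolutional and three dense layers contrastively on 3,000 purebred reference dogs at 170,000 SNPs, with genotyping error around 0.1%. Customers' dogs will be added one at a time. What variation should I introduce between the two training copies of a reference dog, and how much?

The variation you introduce sets the puzzle, and a network tends to find the easiest solution. If it can distinguish damaged entries from untouched ones, it can probably pair the copies by the exact details that survive. If any entry might be false, it has reason to use broad patterns, the sort that relatives share.

With calls as clean as yours, blanking markers would leave each reference dog's personal pattern dependable. Your customers' dogs don't carry those personal patterns, and more owners would be shown the wrong group. For well-differentiated breeds and this design, reckon on about fourfold the error with masking alone as with allele flipping, even if you mask very heavily. How much flipping the network tolerates can't be reasoned out from biology, but in practice a maximum of 99% does as well as 50%.

Make flipping the foundation, then, and disregard your 0.1% error rate when setting it. Give each copy in each batch its own probability, drawn uniformly from about zero to 0.99. A marker picked for flipping moves by one allele, from either homozygote to the heterozygote, or from the heterozygote to a randomly chosen homozygote. Leave it looking like any ordinary call. Only then apply masking as a secondary step, drawing its probability independently over the same range.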